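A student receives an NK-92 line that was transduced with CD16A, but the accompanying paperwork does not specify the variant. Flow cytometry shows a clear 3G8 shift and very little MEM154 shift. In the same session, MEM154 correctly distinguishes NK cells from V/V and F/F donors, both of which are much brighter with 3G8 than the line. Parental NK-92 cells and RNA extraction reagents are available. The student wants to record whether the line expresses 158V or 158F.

A MEM154 signal depends on how much CD16A a cell displays as well as on which variant it carries. NK-92 transfectants can stain tens of times less brightly for CD16 than primary NK cells, and even V lines can be weak with MEM154.

**Question 1. Do these results establish 158F?**

No. The 3G8 shift establishes surface expression, and the donors show that MEM154 works on receptor-rich cells. Neither shows that it could detect V on this line. Low density is the probable explanation for weak staining of V transfectants, although it has not been directly tested. The record should read "CD16A-positive by 3G8; residue 158 undetermined."

**Question 2. How should the student assign the variant?**

The student should extract RNA, make cDNA, amplify the CD16A transcript and sequence across residues 48 and 158. Residue 158 is numbered 176 in the precursor. Parental cells belong in the experiment because NK-92 retains endogenous FCGR3A, and a control without reverse transcriptase reveals DNA contamination. A verified construct sequence is an acceptable alternative, though cDNA is preferable. If two constructs were introduced, deep sequencing will show their proportions, which may be unequal. A V sequence stands even if MEM154 remains weak.

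**Question 3. Which other tests could support the assignment?**

MEM154 can help if sequence-verified V and F NK-92 transfectants are stained alongside, matched for culture conditions and approximate 3G8 signal. The match is approximate because 3G8 binds V somewhat better. For each antibody, the student divides its geometric mean fluorescence by that of its isotype control. MEM154, or its ratio to 3G8, is interpretable only if the controls separate reproducibly.

Overnight IL-2 withdrawal cannot settle the question, since it may raise 3G8 staining without improving MEM154. Nor can killing assays, because the variants perform similarly at saturating antibody and differences at lower doses depend on the target.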